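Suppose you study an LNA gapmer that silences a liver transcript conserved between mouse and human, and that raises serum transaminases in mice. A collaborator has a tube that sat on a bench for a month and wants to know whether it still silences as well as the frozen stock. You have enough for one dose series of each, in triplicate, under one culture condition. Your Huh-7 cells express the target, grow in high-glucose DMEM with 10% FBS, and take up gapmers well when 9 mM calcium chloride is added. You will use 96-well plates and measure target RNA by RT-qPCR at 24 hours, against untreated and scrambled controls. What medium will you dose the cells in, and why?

The comparison is between two tubes of the same gapmer, and the readout is target RNA after one day. The medium therefore needs to deliver both samples equally and let a loss of active material show as a shifted dose curve.

The raised transaminases might tempt you toward a medium that exposes toxicity, such as one with galactose replacing glucose. High glucose can indeed hide mitochondrial injury, but your collaborator asked about silencing. RNase H1 cleavage does not require the cells to depend on respiration, and changing their fuel could alter target expression for no benefit.

Next comes calcium. With much less, uptake would probably be slow enough that both tubes looked weak at 24 hours. With much more, heavy precipitation and cell stress could spoil the measurement. You already know that 9 mM works in these cells, and you have no spare material for improving on it.

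Could serum degrade the gapmer or mask a difference? LNA ends, with the usual phosphorothioate backbone, should withstand a day in 10% FBS. Lowering the serum would also change the conditions under which you know calcium assists uptake. Nor should calcium rescue a damaged sample, since better delivery cannot repair a cleaved strand.

The gapmer dose is where you could really be misled. At high concentrations, even a half-degraded sample may give maximal knockdown, while at very low ones neither tube does anything. The information lies on the slope between them. Toxicity, if it appears within a day, is likeliest at the top doses, which contribute least to that comparison. Knockdown may still be deepening at 24 hours, but both samples share that timing.

Dose the cells in your usual high-glucose DMEM with 10% FBS and 9 mM added calcium chloride, because it is your established delivery condition and suits an RNA endpoint. Run both series on one plate from one batch of medium, and spread the doses widely, from below a nanomolar to about a micromolar, so you can compare half-maximal concentrations. I am confident in this choice, although triplicates may miss a small loss of potency.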